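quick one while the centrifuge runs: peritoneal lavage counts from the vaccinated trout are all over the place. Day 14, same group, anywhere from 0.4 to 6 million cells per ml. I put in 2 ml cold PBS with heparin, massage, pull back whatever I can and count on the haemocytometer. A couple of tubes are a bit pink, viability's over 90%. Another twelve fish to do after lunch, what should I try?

My first suspect is uneven mixing and recovery. Massage for a timed 30 to 60 seconds, then, if sampling is terminal, collect by pipette through a small incision, since fat blocks needles. Weigh tubes before and after, record total cells recovered alongside cells per ml and fish weight, and flag recoveries below half.

Bleed the fish first to limit blood contamination, and note pink tubes. Trout red cells are nucleated and easily miscounted, so exclude the oval cells and skip ammonium chloride lysis, which works poorly.

Before lunch, remix and recount your highest and lowest tubes twice. If repeats disagree, suspect clumping or settling, so keep tubes on ice and mix just before loading. If they agree and recoveries were similar, the spread may well be real, as vaccinated fish vary widely.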